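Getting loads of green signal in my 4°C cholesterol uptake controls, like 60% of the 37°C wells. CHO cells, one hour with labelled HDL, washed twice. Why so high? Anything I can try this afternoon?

Most likely you're seeing HDL bound to the cell surface or plastic. Cold suppresses internalisation but still allows binding, and two washes can leave plenty behind. Subtract unlabelled cell background from both temperatures first, since green autofluorescence can inflate that 60%.

This afternoon, run triplicates at both temperatures with your usual washes, the stronger washes below, and stronger washes plus a 40-fold excess of unlabelled HDL during labelling. Include no-probe cells and cell-free wells with probe. Then work through these causes:

1. Surface or plastic binding is likeliest. Wash three times with ice-cold PBS containing 0.2 to 0.5% BSA, a few minutes each, then twice with PBS, keeping calcium and magnesium in so the cells stay attached. If cell-free wells glow, block with BSA and read lysates in a fresh plate. Cold signal that unlabelled HDL competes away is saturable binding, which is expected.

2. The label may be transferring without a receptor. NBD- and BODIPY-cholesterol can exchange into membranes, and free dye or aggregates add background. Suspect this if neither washing nor competition helps much. Spin the stock at about 12,000 g for 10 minutes, pass it through a desalting column, and try 5 to 10 µg/mL HDL protein.

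3. The controls may be warming up. Chill the cells for 20 to 30 minutes beforehand, use ice-cold HEPES-buffered medium, and keep the plate on wet ice through the washes.

4. Uptake at 37°C may be weak, as parental CHO cells have modest SR-BI. If SR-BI is your target, pretreat with 1 µM BLT-1 for an hour and keep it present to see how much lipid uptake depends on it. If your label is 22-NBD-cholesterol, a lack of inhibition doesn't rule out SR-BI, because this probe binds HDL poorly and may bypass the receptor. That varies between labs and cells, so check with DiI-HDL.

A quick microscope check helps too, as a bright rim suggests surface label and internal puncta suggest uptake. If the cold signal stays high, trypsinise and read by flow cytometry, or next time use HDL carrying a fluorescent cholesteryl ester, which exchanges much less. Report the competable 37°C signal as specific cell association.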